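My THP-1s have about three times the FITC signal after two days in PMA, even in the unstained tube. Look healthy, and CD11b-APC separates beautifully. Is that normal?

Yes, that's normal. PMA makes THP-1s larger and more granular, and their autofluorescence rises with it, especially in the green channels. A threefold increase in healthy cells with good CD11b staining is no cause for concern.

Give each condition its own unstained control, and set gates using PMA-treated cells, with FMOs for dim markers. When comparing expression, subtract each condition's own background median, since dividing by it will understate staining in the differentiated cells. If you compensate with cells, the positive and negative need to come from the same treatment.

If you expand the panel, put dim markers on APC or Alexa Fluor 647 and move CD11b elsewhere, keeping FITC and BV510 for abundant antigens. Otherwise, carry on as you are.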